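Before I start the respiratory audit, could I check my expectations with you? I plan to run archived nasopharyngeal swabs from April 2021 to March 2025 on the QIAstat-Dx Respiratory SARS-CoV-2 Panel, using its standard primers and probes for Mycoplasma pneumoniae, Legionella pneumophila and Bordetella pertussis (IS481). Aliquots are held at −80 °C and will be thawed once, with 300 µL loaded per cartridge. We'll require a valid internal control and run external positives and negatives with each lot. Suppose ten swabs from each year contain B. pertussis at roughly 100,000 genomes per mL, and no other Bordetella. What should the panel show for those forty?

At 100,000 genomes per mL, 300 µL puts about 30,000 genomes into each cartridge. B. pertussis carries roughly 50 to 250 copies of IS481 per genome, so that is over a million target copies, comfortably above the detection limit. Could the oldest swabs have degraded enough to matter? Bacterial DNA keeps well for years at −80 °C, and one thaw would cost very little of that margin. IS481 also occurs in B. holmesii and some B. bronchiseptica, but you have specified no other Bordetella. With valid controls, all forty should therefore read B. pertussis detected, ten from each year, with Mycoplasma and Legionella negative unless there is a co-infection.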